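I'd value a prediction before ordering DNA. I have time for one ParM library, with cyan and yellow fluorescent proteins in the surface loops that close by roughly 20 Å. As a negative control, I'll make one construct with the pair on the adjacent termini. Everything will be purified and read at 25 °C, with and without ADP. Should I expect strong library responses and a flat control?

Your forecast treats the labels as weightless markers on the structure. Real labels occupy space and make contacts, so changing their size can change the outcome. An inactive form of the enzyme Parkin, for example, barely collects on damaged mitochondria with a small tag, yet does so with a self-associating one, probably because docked molecules bring companions.

In your case the trouble is probably obstruction. ParM accommodates small dyes, but may not fold or close properly with two entire proteins in its loops, so expect few good responders. Your control isn't reliably negative either. FRET depends on orientation, and terminal fusions on ParM can respond well, probably by rotating. You could end up dismissing your best lead as an artefact.

Make the terminal design your library, since it yields more hits on this protein despite the tiny displacement. One pairing isn't a fair test, so order five donors and five acceptors, spanning native and circularly permuted forms, and assemble all 25 around intact ParM. Keep any whose peaks reproducibly change in opposite directions with ADP, then confirm a reversible change in donor lifetime.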